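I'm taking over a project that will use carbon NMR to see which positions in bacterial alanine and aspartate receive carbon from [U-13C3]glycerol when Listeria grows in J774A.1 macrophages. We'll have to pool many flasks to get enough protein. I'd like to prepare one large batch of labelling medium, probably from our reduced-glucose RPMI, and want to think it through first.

Pooling won't help if the tracer never reaches protein. In these infections, a mere 2.5 mM glucose means no glycerol label in bacterial or macrophage amino acids, so NMR would show only natural abundance. Without glucose, the bacteria do incorporate it.

The batch will therefore be glucose-free RPMI with 20 mM tracer. The cells keep their glucose for three days, change medium just ahead of infection, and come off six hours afterwards. I'll check that they stay alive, and caption the spectra as showing glycerol use in glucose-deprived cells.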